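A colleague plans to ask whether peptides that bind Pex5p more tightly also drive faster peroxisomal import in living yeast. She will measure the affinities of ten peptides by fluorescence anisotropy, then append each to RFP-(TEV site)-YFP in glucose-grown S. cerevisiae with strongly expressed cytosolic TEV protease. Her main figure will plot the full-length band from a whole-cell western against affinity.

Taking intact reporter as import speed is the obvious choice, but it could produce a flat plot even if affinity matters. Tags with clearly different RFP localization can show no visible difference in cleavage. Densitometry might do better, since that observation involves a single reporter and unmeasured bands, but she should not count on it.

I recommend changing the vertical axis to peroxisomal divided by cytosolic RFP brightness, measured confocally. RFP stays in the cytosol when cutting comes first and in the peroxisome when import does, regardless of later cleavage. She should add zero, low and intermediate protease strains and compare peptides at matched levels.

She should then check the order without protease, expressing each peptide on VioE-YFP from pRPL18B with cytosolic VioA and VioB. Less prodeoxyviolacein by HPLC, relative to a matched pex5Δ strain, indicates better import.

The western can contribute if, when rapidly quenched and quantified, it separates known fast and slow tags in agreement with images of the same cultures. I would approve the project with the RFP ratio plotted against affinity as its main figure.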